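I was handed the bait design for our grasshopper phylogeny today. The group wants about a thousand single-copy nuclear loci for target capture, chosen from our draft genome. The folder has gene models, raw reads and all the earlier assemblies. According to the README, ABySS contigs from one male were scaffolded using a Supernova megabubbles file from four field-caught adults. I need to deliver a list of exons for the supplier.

My first instinct is to search the genome against itself and reject anything that hits twice. But that guide file holds both haplotypes of phased regions, probably made worse by mixing four animals. Scaffolding can carry those alleles in as separate loci, however tidy the ABySS contigs were. I should expect many or most complete BUSCOs to be falsely doubled, so my filter could throw away most of the good targets.

First I will run BUSCO on each input and intermediate, then on the gene models with one isoform per locus. A jump at scaffolding, mostly in pairs, would fit retained alleles. The evidence for how large this gets is narrow, so I need our own numbers.

Next I will total the scaffolds of at least 250 bp and compare that with a k-mer estimate from the lone male. Pooled reads could inflate the estimate, and matching a flow cytometry value would prove little, given unassembled repeats.

The main fix is a different guide. I will request linked reads from one animal, export with pseudohap2 and keep one pseudo-haplotype. I cannot assume that re-exporting the pool works. Nor can I assume the new file is clean, so I will check its duplication, half-depth regions and length, run Purge Haplotigs if warranted, and check again.

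I still need to recognize true paralogs. I will map the male's reads to the cleaned assembly and get mean depth per BUSCO, with and without MAPQ 0 alignments. Then I will divide the median for genes duplicated in the old draft by the median for its single-copy genes. Near one means artifacts, and near two suggests collapsed real copies. A one-sided Kolmogorov-Smirnov test will compare the distributions. His single X should give half depth, providing a sensitivity control.

Real duplicates belong in the reference but off the bait list. I will choose exons after rebuilding and reannotating.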